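How much of something you find depends on how fast it comes and how fast it goes, so one look cannot give you either speed. Count the macrophages in an inflamed mouse abdomen, and you can get a normal number even when the cells move poorly. Possibly they both enter and leave more slowly, and the two defects cancel.

Or stain chilled macrophages for their surface fat transporter. You would expect the bright cells to take up the most fat, but the dim ones can beat them, perhaps because they store transporter inside and deploy it when warm. Each time, a still picture misjudges traffic.

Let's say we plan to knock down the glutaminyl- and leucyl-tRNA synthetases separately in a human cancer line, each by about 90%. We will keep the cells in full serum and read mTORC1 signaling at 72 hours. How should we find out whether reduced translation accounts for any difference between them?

You might reach for a blot, but that is another still picture, blind to changes that cancel. Think of short-lived REDD1 as our macrophages, with synthesis as entry and degradation as exit. Phospho-eIF2α resembles the surface stain in showing only part of the story. We don't know the actual reason, but both can look normal while glutaminyl depletion cuts synthesis by about 70%. Equally deep leucyl depletion can spare synthesis, so you would call two very different cultures equivalent.

So measure each knockdown at 72 hours. Label for two hours with [³⁵S]methionine/cysteine, and compare acid-precipitable counts per cell with non-targeting controls. Wherever synthesis falls, bracket the deficit with cycloheximide for the entire 72 hours, refreshing drug and medium daily. See whether the signaling change reappears, then confirm your answer with lactimidomycin.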